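A blank spot on a lipid-binding blot seems to say that your protein ignores that lipid. Yet if the membrane was coated with blocking protein first, real binding can vanish, possibly because the bulky blocker lies over the small lipid heads.

Likewise, a poor yield from a nickel column suggests that little tagged protein was made. But proteins fused to positively charged peptides can be present, soluble and simply uncaptured, perhaps because their tags are buried. Both methods need an exposed point of contact.

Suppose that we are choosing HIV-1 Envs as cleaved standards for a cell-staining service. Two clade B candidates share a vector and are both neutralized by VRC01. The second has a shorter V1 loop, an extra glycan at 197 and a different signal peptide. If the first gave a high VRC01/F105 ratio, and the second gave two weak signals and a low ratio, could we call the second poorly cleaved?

Our comparison assumes that one contact point is equally open in two different molecules. Where it isn't, the more sheltered molecule is underestimated. Match the CD4 binding site to the lipid head or tag, and the glycan to whatever covers it. With both antibodies near background, the ratio says little, and we could reject a perfectly good standard.

So we could not. An Env can be abundant, cleaved and neutralized by VRC01, yet barely stain with it. Unlike a blocker, the glycan cannot be added later, so we need other sites. Measure expression with 2G12 and PGT121. Divide background-subtracted PGT151, which depends on cleavage, by that signal, and do the same separately for F105. Retain a candidate with strong PGT151 and weak F105, then confirm by blotting its surface Env for gp120 with little gp160.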